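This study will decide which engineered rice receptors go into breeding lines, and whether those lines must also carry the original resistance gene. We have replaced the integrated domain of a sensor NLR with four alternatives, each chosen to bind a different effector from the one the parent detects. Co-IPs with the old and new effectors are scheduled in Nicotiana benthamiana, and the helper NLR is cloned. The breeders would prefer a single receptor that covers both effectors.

All four candidates retain the parent's other domains, which may capture the old effector without signalling. Two bands could therefore persuade us to drop a resistance gene we still need. The first co-IP will include a receptor lacking its integrated domain, alongside the parent and candidates. Coverage will be assigned from cell death that requires both helper and effector. An old-effector band that survives deletion, without cell death or binding to the purified replacement domain, will count as unproductive. Lines carrying such a candidate will keep the original gene.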